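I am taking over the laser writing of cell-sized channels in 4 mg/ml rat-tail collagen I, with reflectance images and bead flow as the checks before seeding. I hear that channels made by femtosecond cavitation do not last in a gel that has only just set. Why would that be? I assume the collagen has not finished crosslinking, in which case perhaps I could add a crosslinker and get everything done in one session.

I should separate the behaviour from my explanation of it. The behaviour is clear: write immediately after thermal gelation and the channels close as the bubbles collapse, but write 24 hours later and they stay open.

The cause is unsettled. A partly crosslinked network might be too weak to support a lumen, as I supposed, but a day could also change the gel's hydration or its dissolved gas. Adding a crosslinker would be a bet on one of those explanations, and it would alter the matrix that the cells meet. Waiting works whichever explanation is right.

If I ever needed a faster turnaround, I would write the same lines at the shorter gel age and at 24 hours, then examine both after an equal delay, with the bubbles gone. I would accept the shorter age only if its channels consistently stayed open and let beads through. Nothing in this job calls for that. I will leave the recipe alone, cast a day ahead of each session, and keep the gels hydrated for 24 hours before writing.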